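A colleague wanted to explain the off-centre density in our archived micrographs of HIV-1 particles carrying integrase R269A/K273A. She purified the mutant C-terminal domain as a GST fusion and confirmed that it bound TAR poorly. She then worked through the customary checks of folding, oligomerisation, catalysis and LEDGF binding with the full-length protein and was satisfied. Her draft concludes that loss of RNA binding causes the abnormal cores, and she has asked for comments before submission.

The conclusion goes further than the experiments allow. R269 and K273 belong to a surface that also binds the Rpt1 domain of INI1/SMARCB1, and replacing them damages that interaction about as much as TAR binding. Her controls would miss this. A folded, active protein can still lose a surface contact, and LEDGF binds elsewhere.

She should purify His-SUMO-INI1 residues 183–304 and run it beside biotinylated TAR in Alpha assays with her GST fusions. Concentrations should be below saturation, and NaCl should be about 100 mM, since high salt weakens RNA binding preferentially. For each partner, she should divide the background-corrected mutant signal by the background-corrected wild-type signal. W235F provides a reference that binds both partners, and W235E one that binds neither. Co-immunoprecipitation with full-length integrase should follow.

Her claim of selectivity survives only if INI1 binding matches wild type and W235F within replicate scatter, which she should not expect. The micrographs remain useful as evidence that this surface matters for maturation. Blaming RNA would take a mutant that separates the two functions, or independent evidence.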